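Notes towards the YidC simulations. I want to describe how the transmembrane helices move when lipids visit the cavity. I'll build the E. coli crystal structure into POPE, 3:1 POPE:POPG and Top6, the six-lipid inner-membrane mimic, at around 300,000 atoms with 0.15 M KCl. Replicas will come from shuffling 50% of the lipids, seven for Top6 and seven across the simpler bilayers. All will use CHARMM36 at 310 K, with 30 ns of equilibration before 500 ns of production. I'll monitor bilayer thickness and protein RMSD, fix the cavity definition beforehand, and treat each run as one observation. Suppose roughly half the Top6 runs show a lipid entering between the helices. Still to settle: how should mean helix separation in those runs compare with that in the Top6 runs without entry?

Let's picture what entry requires. An acyl chain is roughly 4 to 5 Å across, so to fit one between packed helices we must either push them apart or catch them already open. Either route links entry to a wider gap, although side-chain rearrangement can supply some of the room.

Could we just be seeing chance clusters of particular lipids? With rough diffusion estimates, a lipid wanders a few nanometres in 500 ns, and those touching the protein move less, so each replica partly remembers its shuffle. That could influence which runs show entry. To overturn our comparison, though, the neighbouring lipids would have to promote entry while squeezing the same helices together, which is unlikely. Such local variation is also a normal feature of a mixed membrane.

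We should also allow for dilution by averaging. A 3 Å opening lasting a third of a run adds only 1 Å to its mean, which shrinks the difference without reversing it.

So we expect greater mean separation in the Top6 runs with entry, roughly an ångström to a few ångströms for the helices flanking the route, with little change elsewhere. Aligning the distance traces on entry will help us see whether opening precedes the lipid or follows it.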